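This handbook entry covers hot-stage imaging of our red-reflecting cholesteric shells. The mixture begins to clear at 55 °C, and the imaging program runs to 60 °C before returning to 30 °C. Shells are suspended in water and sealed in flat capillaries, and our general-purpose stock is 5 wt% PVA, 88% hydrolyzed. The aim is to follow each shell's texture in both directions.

1. Match the PVA to the temperature program. This one crosses clearing, and shells in our stock can withstand heating but rupture seconds after cholesteric order returns.
2. Dissolve 98–99+% hydrolyzed PVA at 90–95 °C and use 5 wt% inside and outside, because these grades preserve shells through cooling.
3. Expect little or no anchoring change before clearing, since high hydrolysis suppresses it. Keep the general stock for runs that stay cholesteric.
4. Count survivors in one capillary after cooling before using the batch, because support for this advice is qualitative and limited to one mixture family.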